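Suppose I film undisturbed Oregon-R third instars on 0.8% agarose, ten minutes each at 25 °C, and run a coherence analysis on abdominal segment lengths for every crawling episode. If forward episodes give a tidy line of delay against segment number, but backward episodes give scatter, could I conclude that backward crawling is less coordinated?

Your two categories would contain very different lengths of record. Any estimate of rhythm becomes unstable when there are few cycles, so the briefer behaviour can look disorderly even when it is precise.

Undisturbed larvae spend under 1% of their time going backward, rarely for more than two waves, whereas forward runs are long. You could be blaming the nervous system for sampling noise.

Get longer backward bouts before concluding anything. Tie one filament of dental floss around the thorax and leave it there, piloting a tightness that indents the body without cutting. For reasons unknown, this produces runs of 3–10 backward waves whose abdominal phasing is not detectably different from the isolated nervous system's. Keep straight runs of at least three waves and confirm that coherence is significant. Expect a nearly linear fit, at roughly a tenth of a cycle per segment.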